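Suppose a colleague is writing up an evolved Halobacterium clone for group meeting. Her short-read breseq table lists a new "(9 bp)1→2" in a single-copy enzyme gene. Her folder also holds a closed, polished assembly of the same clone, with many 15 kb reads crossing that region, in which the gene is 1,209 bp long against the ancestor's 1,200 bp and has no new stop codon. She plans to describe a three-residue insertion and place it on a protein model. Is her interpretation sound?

Her interpretation is sound. The concern with a duplication of this size arises when a short-read call is the only evidence of structure. Under those conditions, breseq can represent a Halobacterium insertion sequence by its duplicated target alone, leaving a kilobase or more out of the description.

Here the whole gene has been assembled from the same clone, supported by single molecules that extend across the region. It measures 1,209 bp, exactly nine more than the ancestral gene. An inserted element would bring it to roughly 2,200 bp or more, and that DNA would be present within the crossing reads. Neither ambiguous placement of short reads nor missing repeat annotations could remove it from those molecules. The length of the allele is therefore already established.

Nine added bases preserve the reading frame, and the assembled sequence contains no new stop codon, so the predicted protein is three residues longer. She should present the mutation as an in-frame tandem duplication and go ahead with mapping the extra residues onto her protein model.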